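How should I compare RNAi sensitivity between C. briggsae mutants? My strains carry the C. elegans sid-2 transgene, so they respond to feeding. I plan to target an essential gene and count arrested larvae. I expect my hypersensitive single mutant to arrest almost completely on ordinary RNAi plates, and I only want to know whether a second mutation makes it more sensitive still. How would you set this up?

Best answer: Weaken the assay, and test the double even if the single mutant ends up close to zero. Ordinary plates hide enhancement at the ceiling, while insisting on 50% arrest can make you discard a useful condition.

This is known in C. elegans. With a 2:1 cel-1:vector mixture and 24 hours of adult feeding, lin-35 arrest falls from nearly complete to about 5%, yet roughly half of lin-35; hpl-2 larvae arrest. For your species and clone, such a collapse is a risk to check, and that protocol is only a starting point.

1. Match RNAi and empty-vector cultures by OD600. Mix them by volume and seed plates with 100%, 67% and 25% RNAi culture, plus vector alone.
2. Raise the sensitive single mutant on OP50 at 20°C. Put first-day gravid adults on each food for 24 hours.
3. Transfer them to fresh plates of the same food, allow 4 hours of laying, and remove them.
4. Keep the progeny at 20°C and score arrest when the same genotype on vector reaches adulthood.
5. Read the pattern. Near-complete arrest at 100% with little at 67% indicates a steep curve, so make any adjustment in fine steps between them. High arrest at both calls for wider dilution or shorter exposure. If even a 50% mixture stays saturated, use a conventional wide series.
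6. If arrest is low at 100%, feed that same food to parents from L1. Near-complete arrest then points to the schedule. If both schedules fail, check the clone and plates.

Hold the schedule constant across the mixtures, since changing dose and timing together cannot tell you which controls the baseline.

Once you have a condition that leaves both singles well below saturation, even at a few percent, run them beside the double and look for arrest clearly above both.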